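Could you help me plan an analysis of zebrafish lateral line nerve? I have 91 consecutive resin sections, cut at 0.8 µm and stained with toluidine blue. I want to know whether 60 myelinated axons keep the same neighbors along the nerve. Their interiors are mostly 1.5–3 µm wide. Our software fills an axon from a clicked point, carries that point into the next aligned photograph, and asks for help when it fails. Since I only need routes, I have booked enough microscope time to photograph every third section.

Extend the booking and photograph all 91. Your axons have interiors only a few pixels wide, so a slight bend, shape change or alignment error can put the carried point outside them. Across wider gaps, failures per step rise faster than the number of steps falls. Using every third section could leave you with nearly half again as many corrections, even though you only want routes.

Aim for about ten pixels across an axon, and keep the photographs in grayscale, since binarizing can open leaks in the myelin. Align them and trace through each one, drawing circles by hand where interiors will not fill.

The size of the penalty is uncertain for fish nerve. If microscope time is scarce, first trace one short stretch at 0.8, 1.6 and 2.4 µm, using the same axons with a representative share of the smallest. Compare total stops, and budget each option as axons × images × its measured stops per axon per image.

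Before scoring neighbors, inspect paths for jumps, because a trace can switch axons without stopping.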